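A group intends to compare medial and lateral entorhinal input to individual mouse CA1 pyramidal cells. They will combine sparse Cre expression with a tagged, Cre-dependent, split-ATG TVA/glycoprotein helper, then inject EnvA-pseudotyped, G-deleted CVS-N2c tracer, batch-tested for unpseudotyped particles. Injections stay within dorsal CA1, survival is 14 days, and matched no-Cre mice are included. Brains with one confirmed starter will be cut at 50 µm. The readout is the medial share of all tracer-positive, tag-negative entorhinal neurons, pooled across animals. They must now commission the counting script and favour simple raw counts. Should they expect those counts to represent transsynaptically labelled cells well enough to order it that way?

The tracer lands in dorsal CA1 among entorhinal axons, so the first place it could go astray is straight into those terminals. That would take either particles carrying native glycoprotein or TVA on the axons. The batch test addresses the former, the split-ATG design suppresses receptor expression without Cre, and the no-Cre mice would reveal either route under the actual injection conditions. An entorhinal neuron that acquired both Cre and helper could be infected directly, but it should carry the tag and be excluded. Keeping injections within CA1 also makes spillage into entorhinal cortex an unlikely source.

Once inside the starter, the virus can cross to presynaptic partners. It could travel onward, say from a local interneuron to that cell's entorhinal inputs, only if the intermediate cell supplied glycoprotein. Such a cell should show up as a second tagged starter, disqualifying the brain. A starter that died before perfusion would escape this accounting, but N2c's comparatively low toxicity makes that a modest risk at 14 days, and nothing here suggests such losses.

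The labelled neurons then meet the blade, and some will appear in two adjacent sections. For somata around 15 µm across in 50 µm sections, counting every profile could inflate totals by up to about 30%. However, the readout is a share, and inflation common to both regions cancels. Only a difference in cell size along the cutting axis survives. Even 18 µm against 15 µm would move a true 50% share by only about one percentage point, too little to justify stereology or matching cells across sections.

Finally, pooling gives more weight to starters with more labelled partners, and rabies labels only some inputs, possibly with different efficiency between pathways. The number therefore describes the medial share of labelled neurons, which need not equal the share of synaptic strength. A more elaborate counting script would not change that.

They can reasonably expect these counts to represent transsynaptically labelled cells, and should commission the script with simple raw counts as planned.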